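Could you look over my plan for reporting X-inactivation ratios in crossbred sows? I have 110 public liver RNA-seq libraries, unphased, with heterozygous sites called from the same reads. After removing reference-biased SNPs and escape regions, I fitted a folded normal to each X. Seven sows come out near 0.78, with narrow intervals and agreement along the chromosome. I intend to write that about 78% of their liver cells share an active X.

First repeat your exact calling, filtering and fitting on the two autosomes nearest the X in size, for all 110 libraries. Exclude any library in which either folded estimate is 0.60 or higher, checking that the typical value sits between 0.50 and 0.60.

A minority of public pig samples show imbalance on autosomes too, possibly from pooling or contamination. It survives reference-bias filtering and can produce exactly the tight, chromosome-wide pattern you describe. Write your sentence about cells only for sows that pass on both autosomes. Until then, call 0.78 an X-linked allelic imbalance.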